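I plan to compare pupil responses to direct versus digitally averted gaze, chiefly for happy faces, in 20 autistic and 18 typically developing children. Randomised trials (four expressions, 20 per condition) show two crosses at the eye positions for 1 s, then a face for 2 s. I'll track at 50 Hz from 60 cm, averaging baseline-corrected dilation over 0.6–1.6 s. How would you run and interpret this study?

The signal begins as light reaching the retina. Face onset will probably trigger a reflex that overlaps the 0.6–1.6 s window, so dilation may appear as reduced constriction. Both gaze versions share nearly all their pixels, however, so this largely subtracts out. The crosses could place fixation on dark iris for direct gaze and sclera for averted gaze, but the shift is roughly a degree or less, comparable to children's fixation scatter, and the reflex pools light more widely. Any residue should be small and also appear with neutral faces.

Next, the pupil becomes a camera image, where eye rotation distorts its apparent size. Shifts within the eye region contribute little, and 50 Hz is ample. Finally, blinks and looking away remove samples, which matters mainly if losses differ by gaze condition within a group.

The design is workable as planned. Keep lighting constant, match the fixation screen's luminance to the faces, use the last 100–200 ms before onset as baseline, interpolate short blinks, and check fixation and retained trials by condition. Test the direct-minus-averted difference for happy faces between groups and against the other expressions. A smaller difference in autistic children would indicate weaker autonomic modulation by eye contact when attention is cued to the eyes, without establishing reward value or spontaneous looking behaviour.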